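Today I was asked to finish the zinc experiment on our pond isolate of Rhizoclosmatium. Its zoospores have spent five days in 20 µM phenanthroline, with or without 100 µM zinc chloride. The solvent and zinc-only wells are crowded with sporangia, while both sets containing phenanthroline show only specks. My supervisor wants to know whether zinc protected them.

Writing "no protection" now would treat those specks as dead, when zinc may have kept them alive but arrested. I'll photograph them today, then put every well into ordinary medium without losing the spores. The phenanthroline-only wells get identical handling. In four days I'll photograph again and, for both dates, subtract their coverage from that of the zinc-plus-phenanthroline wells. If zinc pulls ahead only after the change, it preserved the ability to recover. That isn't guaranteed for this isolate, but today's images cannot rule it out.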